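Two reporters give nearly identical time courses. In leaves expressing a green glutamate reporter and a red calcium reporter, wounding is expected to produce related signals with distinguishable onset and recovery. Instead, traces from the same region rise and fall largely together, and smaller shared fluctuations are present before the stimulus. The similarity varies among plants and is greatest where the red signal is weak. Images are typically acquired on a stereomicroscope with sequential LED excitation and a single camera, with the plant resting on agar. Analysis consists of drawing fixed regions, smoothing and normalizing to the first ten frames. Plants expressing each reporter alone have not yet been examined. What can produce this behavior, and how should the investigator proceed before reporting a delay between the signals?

The likeliest cause is green reporter fluorescence leaking into the red channel, which would dominate where red is weak. Sequential excitation does not prevent this if the second LED also excites the green reporter. Phosphor-converted 565 nm LEDs, for example, have a peak near 425 nm that may pass their excitation filter. Leaf movement or illumination fluctuations could also explain the shared baseline wiggles.

- Wound plants expressing each reporter alone at identical settings. If crosstalk appears, use single-band emitters and check that LEDs switch between exposures. If keeping a multiband emitter with such an LED, add a 450 nm longpass to that lamp and recheck green-only plants. Then record again and subtract the measured residual fraction.
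- Wound nontransgenic leaves to reveal autofluorescence changes.
- Check movies for movement, secure the leaf and register the images. A fluorescent slide will expose lamp flicker.

Subtract background and unmix before normalizing, then measure onsets on unsmoothed traces. Report a delay only if it holds across plants after accounting for the channel timing offset, frame interval and reporter kinetics.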